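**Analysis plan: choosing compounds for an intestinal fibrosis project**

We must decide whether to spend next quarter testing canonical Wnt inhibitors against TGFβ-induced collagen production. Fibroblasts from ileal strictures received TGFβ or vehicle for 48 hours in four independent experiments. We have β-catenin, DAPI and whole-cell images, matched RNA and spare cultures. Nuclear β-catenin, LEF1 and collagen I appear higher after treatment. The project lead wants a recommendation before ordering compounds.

Base the purchase on the per-cell nuclear:cytoplasmic β-catenin ratio, backed by a transcriptional readout. TGFβ can increase β-catenin everywhere in a fibroblast while canonical transcription stays off, so brighter nuclei could send us after the wrong pathway. LEF1, TCF7, collagen I and "active" β-catenin can all rise under the same circumstances.

1. Stain spare cultures with vehicle, TGFβ, APC siRNA and non-targeting siRNA conditions side by side, including secondary-only wells. True activation also stabilises cytoplasmic protein, so the knockdown must show how far our ratio can move.
2. Outline nuclei using DAPI and cells using the whole-cell channel. The cell minus its nucleus is the cytoplasm.
3. Measure both compartment means, and take their backgrounds from secondary-only cells imaged under matching conditions. Leftover background pulls ratios towards one.
4. For every cell, compute (nuclear mean − nuclear background)/(cytoplasmic mean − cytoplasmic background).
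5. Summarise each experiment and compare TGFβ with its paired vehicle. Present both intensities alongside the ratio.
6. If spreading changes, repeat the calculation with a perinuclear ring as the cytoplasm.
7. Measure AXIN2 in RNA from serum-matched cultures.

If nuclear intensity, the ratio and AXIN2 all increase, we will recommend the inhibitor work. If both compartments brighten, the ratio is level or lower and AXIN2 is not induced, we will report accumulation without nuclear enrichment and advise that these data do not justify the order. Conflicting readouts or an unresponsive positive control will postpone the decision.

The supporting evidence comes largely from one cell line at one time point, and other labs report mixed results, which makes step 7 essential. There is no established cutoff, and weak or transient activation might escape detection. The ratio says nothing about noncanonical signalling. Any later test of a transcriptional inhibitor such as ICG-001 will need AXIN2 or a reporter, because the ratio can miss its effect.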